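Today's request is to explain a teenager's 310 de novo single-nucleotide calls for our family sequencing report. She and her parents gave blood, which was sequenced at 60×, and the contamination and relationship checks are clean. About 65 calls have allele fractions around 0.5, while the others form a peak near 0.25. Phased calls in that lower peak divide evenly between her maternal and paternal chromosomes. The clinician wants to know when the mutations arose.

With a high count from blood, I briefly consider whether a parent's blood has lost a chromosome segment, disguising inherited alleles as new ones. That would give full heterozygotes in the girl, all from one parent and one region. Her extra variants sit at a quarter of the reads and on both parental haplotypes, so they cannot be that kind of inherited allele. I have no reason to request more parental tissue or mask anything.

The standard reading holds: balanced phasing with many fractions below 0.4 suggests mutation after fertilization. At a diploid site, the share of cells carrying a heterozygous variant is twice its allele fraction, so these are in roughly half her sampled cells. The 65 or so near 0.5 look like an ordinary germline contribution, which I'll compare with the expectation for her parents' ages.

I'll report a probable postzygotic excess, with no sign of a raised rate in either parent. Testing a non-blood tissue from her would help separate a clone confined to blood from wider mosaicism.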